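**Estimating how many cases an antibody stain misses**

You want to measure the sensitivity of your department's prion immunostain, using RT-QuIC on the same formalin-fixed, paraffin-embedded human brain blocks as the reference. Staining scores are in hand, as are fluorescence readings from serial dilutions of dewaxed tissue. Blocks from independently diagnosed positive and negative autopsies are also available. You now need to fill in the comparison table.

Most people would first count every reactive block as diseased. However, true negatives can react at 10⁻² to 10⁻³, depending on the laboratory, making the stain look insensitive.

Before tabulating, recut suspect blocks, always using separate new blades for defacing and sampling. Rerunning alone is insufficient, since random signals may vanish while microtome contamination reappears. With carry-over excluded, find the dilution that best distinguishes known positives from dozens of matched negatives, beginning at 10⁻⁴ tissue (a thousandfold dilution of 10% homogenate). Build the table from calls at that dilution alone.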